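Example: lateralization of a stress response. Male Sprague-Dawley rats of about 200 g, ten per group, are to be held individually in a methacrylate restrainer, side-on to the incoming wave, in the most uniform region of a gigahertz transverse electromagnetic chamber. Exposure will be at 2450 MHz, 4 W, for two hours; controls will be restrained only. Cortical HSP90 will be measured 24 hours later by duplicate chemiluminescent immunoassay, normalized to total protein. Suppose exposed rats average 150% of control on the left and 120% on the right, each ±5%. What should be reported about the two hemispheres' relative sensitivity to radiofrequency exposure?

The difference between 150% and 120% is well beyond the stated errors, assuming they are standard errors. Calling it a difference in sensitivity, however, requires that both hemispheres absorbed the same dose.

With the rat side-on, one hemisphere faces the source and the other lies behind it. The chamber's uniform region describes the field before the animal is put in, and 4 W describes the input power. Neither gives the local absorption. At 2450 MHz, absorbed power in brain-like tissue falls by a factor of e over roughly a centimetre, while the centres of the two cortices are roughly 0.7 cm apart. Simple attenuation would therefore give about a twofold difference. The wavelength in tissue is also only about 2 cm, comparable to the head, so internal reflections can create hot spots and even favour the far side.

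Your increases over control are 50% and 20%, a ratio of 2.5. A dose difference of that order could explain everything with equally sensitive hemispheres, and a smaller one would suffice if HSP90 induction is nonlinear. Conduction and blood flow would smooth any temperature difference, but cannot be assumed to erase it. The restrained controls account for restraint stress and, if matched by side, baseline asymmetry, but they cannot reveal unequal exposure.

I would report that HSP90 rose in both hemispheres and more on the left under this exposure geometry, stating which side faced the source. Relative sensitivity cannot be determined from these data, and unequal absorption is the first explanation to test, especially if the left faced the wave. Repeat with half the rats turned through 180 degrees and estimate the specific absorption rate in each hemisphere using an anatomical model. If the larger response switches sides, it follows dose. If it stays on the left in both orientations, you have evidence of biological lateralization.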